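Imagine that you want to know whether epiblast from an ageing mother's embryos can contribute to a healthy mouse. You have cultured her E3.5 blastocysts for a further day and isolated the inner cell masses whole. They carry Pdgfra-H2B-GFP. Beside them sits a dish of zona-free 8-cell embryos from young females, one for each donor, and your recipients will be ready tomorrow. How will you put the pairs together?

Switch on the fluorescence first. The green layer is primitive endoderm, and that is the side you press against the blastomeres, leaving the epiblast pointing away. Do this in M2 with phytohaemagglutinin, and look again once the pair is in its culture well. I know it feels backwards, since the epiblast is what interests you. But endoderm left facing outward stays on the surface, where the host should be building trophectoderm. Those embryos can cavitate and even implant, yet they fail before birth, and you might wrongly blame the mother's age.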